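Two assemblies of a GC-rich bacterium both lack a gene cluster, and it is tempting to count this as confirmation. If both began from short reads, however, they can share a gap, probably inherited from biased libraries or collapsed repeats. An assembly begun from long reads may contain the cluster.

Agreement says little about absence when both attempts depend on a step that recovers some sequences poorly.

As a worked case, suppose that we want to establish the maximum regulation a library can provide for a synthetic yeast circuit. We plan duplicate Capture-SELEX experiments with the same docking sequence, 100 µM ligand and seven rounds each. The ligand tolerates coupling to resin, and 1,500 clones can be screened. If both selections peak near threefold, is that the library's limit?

The duplicates correspond to the two assemblies, and hybridisation to their shared dependence on short reads. In both selections, aptamers with the docking sequence locked into their own structure are depleted. The apparent limit may therefore be too low, and a circuit needing more regulation might be abandoned unnecessarily.

Capture raises the quality of the typical clone while sometimes losing the strongest, at a frequency that is not known. The second selection should therefore use a ligand column. Run about ten rounds on a separate portion of the starting library, and clone rounds six, eight and ten. Whereas a recovered gene can simply be read, a recovered binder must be tested, and few may switch. Finding a hit of frequency f with 95% probability takes about 3/f clones, or 750 for one in 250. Screen late pools on that scale, even when their medians show nothing, and retransform the outliers.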